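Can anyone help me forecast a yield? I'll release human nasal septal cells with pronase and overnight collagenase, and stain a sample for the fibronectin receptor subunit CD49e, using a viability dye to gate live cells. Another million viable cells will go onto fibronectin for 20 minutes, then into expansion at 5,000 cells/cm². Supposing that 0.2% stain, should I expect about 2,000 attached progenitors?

**Best answer:** Dead cells soaking up antibody would normally cast doubt on so small a percentage, but your live gate covers that.

You're predicting a behaviour from one molecule that can produce it. Wherever several routes lead to the same behaviour, counting just one can greatly underestimate it. CD49e staining doesn't predict attachment in these digests, possibly because other integrins do the binding or because digestion reduces detection. You could prepare a single small well and have hundreds of times too many cells for it.

About 55% of fresh septal cells can stick, which is an empirical figure that no stain would give you. Allow for 350,000–700,000 cells, and have two T75s ready. Other labs report mixed outcomes, so verify this by counting both the washed-off cells and microscope fields of attached ones.

Don't assume that they're progenitors, either. Standard stem cell markers rise in culture with or without selection, overall growth is similar, and no matrix advantage over unsorted cells has been shown. Save the unattached cells and an unsorted sample, and test all three at matching passage across several donors. Measure three-dimensional matrix alongside collagens I and II, and run bone, fat and cartilage differentiation, since collagen expression and the unattached cells' potential remain disputed.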